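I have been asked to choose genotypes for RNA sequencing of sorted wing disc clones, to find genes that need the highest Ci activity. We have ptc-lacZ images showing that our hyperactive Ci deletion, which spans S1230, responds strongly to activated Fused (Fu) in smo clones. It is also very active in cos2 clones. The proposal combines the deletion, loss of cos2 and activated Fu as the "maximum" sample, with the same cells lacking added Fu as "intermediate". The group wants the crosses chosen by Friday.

The deletion removes a Fu site, and the proposed top sample also lacks Cos2. In that combination I should expect Fu to lower activity or leave it unchanged. The strong response in our images had Cos2 present, probably helping Fu act through the remaining sites. If I simply stack the activating changes, "maximum" could fall below "intermediate", and I would read the gene list backward.

I will check the allele against S218, S286/T294, S1230 and S1382, then pilot it beside dose-matched wild type in smo and smo cos2 clones, each with and without Fu. I will divide clone ptc-lacZ by the wild-type border signal from the same experiment and test each Fu difference two-sided. I also need anterior Engrailed, since the reporter can saturate, and full-length Ci staining for abundance.

My best candidate for a rising pair without Cos2 is wild-type Ci, which Fu still stimulates strongly. The deletion may already be near maximal there without Fu. Evidence for the reversal is thin, so the pilot will decide the labels.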